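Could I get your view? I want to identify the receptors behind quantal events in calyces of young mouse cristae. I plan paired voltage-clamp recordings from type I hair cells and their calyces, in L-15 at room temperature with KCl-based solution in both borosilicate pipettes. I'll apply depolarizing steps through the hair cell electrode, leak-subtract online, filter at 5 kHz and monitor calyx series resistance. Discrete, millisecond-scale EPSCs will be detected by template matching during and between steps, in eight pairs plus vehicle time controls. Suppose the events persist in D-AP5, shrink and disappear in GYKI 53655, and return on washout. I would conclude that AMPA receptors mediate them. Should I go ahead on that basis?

Paired recording and template detection work most simply where the presynaptic cell is electrically tight and the cleft clears quickly. Here we have neither. A type I hair cell has a large potassium conductance open at rest, and the calyx encloses it, so we should check whether either feature could imitate AMPA pharmacology.

With KCl inside, steps will drive large currents, causing hair cell voltage error and potassium accumulation in the cleft. The resting conductance also makes leak subtraction imperfect. Those effects would matter if we wanted release as a function of voltage, or treated the whole calyx current as glutamatergic. But potassium accumulation gives a comparatively slow current, while fast resistive coupling and subtraction artifacts are locked to the step. None should produce scattered millisecond events between steps that reversibly vanish in GYKI.

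Could we lose events for another reason? Release may be sparse or run down, and rising series resistance could blur events below the template threshold. We have vehicle time controls, resistance monitoring and recovery on washout to address that. Events shrinking before they disappear also fits postsynaptic block. Sparse release could cost us usable pairs, but would not produce this pattern.

Then we have receptor identity. The magnesium in L-15 suppresses NMDA currents at negative potentials, and a fast template would overlook slow ones, so persistence in D-AP5 cannot show that the calyx lacks NMDA receptors. Our claim, though, concerns only the fast events we detect. GYKI 53655 can affect some kainate receptors at high concentrations, but at ordinary AMPA-blocking doses it separates the two well.

I would go ahead as planned. If the events behave as you describe, I am fairly confident that AMPA receptors mediate them, and the risk that nonquantal transmission explains the result is low.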